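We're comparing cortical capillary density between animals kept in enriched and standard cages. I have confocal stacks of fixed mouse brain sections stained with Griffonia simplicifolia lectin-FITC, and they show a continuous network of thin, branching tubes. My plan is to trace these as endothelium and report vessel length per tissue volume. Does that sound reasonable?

Yes, go ahead. This lectin can mark smooth muscle instead of endothelium in rat brain arterioles dissociated with Liberase TM and trypsin, although labs disagree and such digests need checking with a CD31 co-stain. You have mouse brain sections, where it is an established endothelial label.

Sample matching cortical regions while blinded to housing. Trace the labeled capillaries using consistent thresholds, leaving out any isolated branched cells, which may be microglia. Divide total centerline length by the tissue volume imaged, then average within each mouse before comparing groups.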